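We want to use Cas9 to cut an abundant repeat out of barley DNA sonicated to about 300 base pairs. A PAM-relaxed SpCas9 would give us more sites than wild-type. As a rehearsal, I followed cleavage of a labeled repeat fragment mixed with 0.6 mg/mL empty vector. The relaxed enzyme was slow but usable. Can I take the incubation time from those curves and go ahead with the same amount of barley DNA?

The vector curves cannot set that time, because matching DNA mass does not match inhibition. In so much sheared genomic DNA, a relaxed enzyme that was merely slow may make no visible product. Wild-type may keep a similar fast rate constant while leaving most of the target intact. The evidence comes from salmon DNA, so check barley directly.

Mix 10 nM labeled fragment with barley DNA at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, with a vector series alongside. Start with 100 nM ribonucleoprotein and collect samples between ten seconds and two hours. Barley's own repeats also consume enzyme, so include a guide and labeled target absent from barley to isolate the background effect.

Plot product over total labeled DNA, then fit one or two exponentials with unconstrained amplitudes. Plateau height matters most for you, since it tells you how much repeat survives.

If a curve stays flat, dilute the barley DNA before trying longer incubations. Choose your enzyme and timing at a loading that gives the depletion you need.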